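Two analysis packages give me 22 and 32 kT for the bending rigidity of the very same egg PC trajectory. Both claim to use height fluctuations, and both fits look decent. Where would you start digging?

I'd start with the q range and the equation each package fits. A pure q⁻⁴ fit that extends into the region where tilt and protrusions add power gives a lower modulus than one that includes tilt or stays at low q. That can easily turn 32 into 22 kT, and both will look decent on log axes.

The quickest test is to export both raw spectra from identical frames, put them in the same units and normalisation, and overlay q⁴S(q) on linear axes. Pure bending gives a plateau. If the spectra coincide, the difference is in the fitting. Refit both with one script, using q below about 0.7 nm⁻¹, the same weights, and tension fixed at zero if that is how you ran it. Weighting matters because an unweighted fit to S(q) is dominated by the lowest, worst-sampled mode.

If the spectra agree at low q and then separate, look at how the surface is built. Phosphorus atoms, glycerol carbons and tail ends give different spectra, while gridding and smoothing suppress short waves and inflate the modulus. Also check whether the leaflet heights are averaged before transforming, since averaging their power spectra instead adds thickness fluctuations. Match those choices, then halve the grid spacing to see whether the answer moves.

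If they differ by a constant factor, check the area and FFT normalisation. Your ratio of 1.45 doesn't suggest a missing factor of two, but it is close to the reciprocal of the area per lipid in nm², so check for normalisation by lipid count versus box area. Synthetic surfaces with a known modulus will show which package is right.

Both values are plausible for egg PC, so trust the one that holds steady as you lower the cutoff. If neither does, your box may be too small, which is common below about 20 nm. In that case, use lipid director spectra or simulate a patch twice as wide.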